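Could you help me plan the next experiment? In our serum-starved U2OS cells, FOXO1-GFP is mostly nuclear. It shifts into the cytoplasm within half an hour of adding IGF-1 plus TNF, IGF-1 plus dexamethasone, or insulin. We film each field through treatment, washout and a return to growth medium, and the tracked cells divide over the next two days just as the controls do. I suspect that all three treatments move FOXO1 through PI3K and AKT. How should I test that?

Your shared pathway is the right hypothesis to pursue. Reasoning from what treatments have in common becomes risky when they kill cells, since dying nuclei can release proteins nonspecifically and any inhibitor that prevents death may appear to block export. The very cells you measured go on dividing normally, so that concern does not apply, and ordinary pathway testing will do.

Begin with each ingredient alone, alongside vehicle. Then repeat the effective treatments after a short pretreatment with a PI3K inhibitor and, separately, an AKT inhibitor. Include wells with inhibitor only. Subtract background, divide cytoplasmic fluorescence by whole-cell fluorescence, and compare the time courses across independent experiments.

In parallel, blot for phosphorylated AKT and FOXO1 to confirm that the treatments activate the pathway and the inhibitors suppress it. Finally, test the FOXO1 mutant lacking its three AKT phosphorylation sites, and stain endogenous FOXO1 to check that the tag is not altering its behavior. If the inhibitors and the mutation keep FOXO1 nuclear under all three treatments, report a common AKT-dependent relocation.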